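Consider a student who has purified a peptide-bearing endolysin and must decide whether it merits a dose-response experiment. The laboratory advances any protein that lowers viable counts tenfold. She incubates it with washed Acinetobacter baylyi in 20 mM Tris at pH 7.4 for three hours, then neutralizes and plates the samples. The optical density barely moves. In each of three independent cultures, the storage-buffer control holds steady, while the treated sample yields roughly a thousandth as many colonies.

Advance the protein and titrate it in the same buffer. Additional buffers, pH values and exposure times are needed before declaring a fusion inactive, because a single condition can conceal killing. These plates already show killing, so there is no negative verdict to question. The log reduction, log10(control CFU/treated CFU), is about three and comfortably exceeds the threshold. Unchanged turbidity does not contradict this, since optical density can miss cell death. Test 2.5 to 40 µM with matched controls, and report the activity together with the conditions under which it was measured.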